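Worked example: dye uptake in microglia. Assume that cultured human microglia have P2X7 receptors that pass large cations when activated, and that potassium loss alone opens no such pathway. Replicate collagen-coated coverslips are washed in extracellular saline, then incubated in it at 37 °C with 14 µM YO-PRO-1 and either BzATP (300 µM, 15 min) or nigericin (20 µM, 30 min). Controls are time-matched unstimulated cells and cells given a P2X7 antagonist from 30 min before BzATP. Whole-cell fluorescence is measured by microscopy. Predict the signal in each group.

I start with the dye. YO-PRO-1 is a divalent cation that intact membranes largely exclude, and it becomes bright on binding nucleic acids. Fluorescence should therefore accumulate when an entry route opens. BzATP at 300 µM is ample to activate human P2X7, even with some inhibition by calcium and magnesium in the saline.

Could the dye enter through ruptured membranes instead? Sustained P2X7 activation can kill cells, but uptake begins well before lysis, and 15 minutes is a short exposure. Nigericin exchanges potassium for protons and cannot itself form a pore for the dye. It can trigger inflammasome activation and gasdermin pores in primed cells, but no priming is described, and I am told that potassium loss alone opens no such pathway. Lysis would need to affect a sizeable share of cells to change the pattern. I expect only occasional, intensely bright dead cells, which images should distinguish from graded uptake across the population.

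I also wonder whether the supporting materials and handling could create a signal. Washing can release ATP, but once diluted into the bath it should be far below the concentration P2X7 needs. Microglia take up some fluid by pinocytosis, but dye in those vesicles has little nucleic acid to bind. Collagen may add slight background, which the time-matched controls share. Nigericin's solvent should not permeabilise cells at ordinary dilutions, and its pH effects should have little influence on this dye. None of these approaches the signal from dye reaching the nucleus.

I therefore predict a clear rise in whole-cell fluorescence with BzATP, especially over nuclei. Unstimulated cells should stay dim at both 15 and 30 minutes. The antagonist should bring the BzATP signal down to near its control level, and nigericin-treated cells should remain close to their 30-minute control.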